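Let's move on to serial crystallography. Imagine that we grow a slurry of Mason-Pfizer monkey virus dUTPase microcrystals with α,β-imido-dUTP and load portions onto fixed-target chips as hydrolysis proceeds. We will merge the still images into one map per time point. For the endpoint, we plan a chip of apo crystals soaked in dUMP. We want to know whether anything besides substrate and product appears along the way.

The pose of dUMP in this enzyme depends on how you prepare the crystal. In conventional co-crystals with this analogue, aged to completion, a product oxygen sits just where partly reacted crystals show an extra peak beside the α-phosphorus. Soak dUMP in, and that spot stays empty. So our planned endpoint could make ordinary product look like a third species, however many images we merge.

A slurry is a different preparation, so we start from that result and check it. Hold back some of the same batch for more than 4 days. Make sure its omit map has no β- or γ-phosphate, and then see whether superposition puts a product oxygen in any extra peak.

At each time point, read the substrate fraction q from the leaving group and give the aged product 1 − q. Could a pentacovalent species fit the peak too? Yes, about equally well, but a mixture better explains a leaving group that fades while the α-phosphate stays strong. We therefore give our last chip to the aged slurry.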